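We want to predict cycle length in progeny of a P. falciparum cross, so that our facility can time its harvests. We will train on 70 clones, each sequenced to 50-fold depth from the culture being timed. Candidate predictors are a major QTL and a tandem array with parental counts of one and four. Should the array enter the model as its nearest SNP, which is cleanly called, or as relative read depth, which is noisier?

Best answer: Ask what the clean variable is a clean measurement of. A marker beside a repeat identifies the parent that supplied the region. The repeat itself can lengthen or shorten independently, and then offspring with identical markers have different gene doses.

In this parasite, an array can diversify so much within one cross that some carriers of the amplified haplotype keep several copies while others have only one. The evidence is too narrow to say whether yours will. If it does, the SNP will lump unlike clones together, and losses will push its coefficient toward zero. Model selection may then discard a useful predictor.

Use depth. For each clone, remove duplicate reads and divide mean coverage across the repeat unit by coverage of the single-copy flanks. Fit cycle length = a + b × copies + c × genotype + d × copies × genotype, where genotype is the major-QTL allele. Keep the interaction, since dosage may matter in only one background, and refit with copy number as a category to see whether the response levels off.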